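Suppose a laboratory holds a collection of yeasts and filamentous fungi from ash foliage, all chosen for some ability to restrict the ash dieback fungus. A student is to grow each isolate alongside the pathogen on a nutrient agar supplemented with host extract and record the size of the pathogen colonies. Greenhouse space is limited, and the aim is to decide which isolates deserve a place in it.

Such measurements arise as a colony spreads outward, so they record how far the fungus got. They do not establish whether it can still grow. Yeasts that prevent regrowth reduce colony size by about a third, much as other inhibitory yeasts do, and the strongest inhibitor can leave the pathogen fully viable. The screen therefore needs two readouts.

1. Pair each candidate with at least two pathogen strains, using three plates per pairing. A yeast that abolishes regrowth in one strain leaves another largely viable.

2. Grow the pathogen alone and beside a non-antagonistic isolate. The latter costs it roughly 15–30% of its growth and sets the baseline. For filamentous candidates, add a pairing of the pathogen with itself, which nearly halves growth.

3. Measure before the controls reach the rim. Diameters serve for yeast pairings. For filamentous pairings, average the radius facing the neighbor and the two radii at 45° to it. Inhibition is 100 × (C − T)/C, with C the size alone and T the size in coculture.

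4. Transfer an equal-sized plug of remaining pathogen mycelium from every plate to fresh medium. After two weeks, express regrowth as a percentage of the untreated control. This is the step that separates candidates with similar colony sizes.

5. Note any outgrowth of the antagonist, which is usual with filamentous candidates when the pathogen regrows poorly. Count a zero as a kill only after testing washed, antagonist-free mycelium or applying a viability stain to recognizable pathogen hyphae.

If everything regrows normally, or confirmed killing follows inhibition, rank by inhibition above the baseline. Otherwise, verify identity and safety, since some apparent killers belong to plant-pathogenic groups. Then give greenhouse places to both killers and reversible inhibitors, to learn whether killing predicts protection.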